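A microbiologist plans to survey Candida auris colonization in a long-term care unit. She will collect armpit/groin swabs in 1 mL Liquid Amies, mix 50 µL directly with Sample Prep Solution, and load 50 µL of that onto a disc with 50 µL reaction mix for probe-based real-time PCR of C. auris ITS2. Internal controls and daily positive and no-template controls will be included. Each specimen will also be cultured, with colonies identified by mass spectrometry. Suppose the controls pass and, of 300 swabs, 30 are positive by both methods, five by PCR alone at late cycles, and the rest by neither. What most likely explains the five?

Late amplification indicates little target DNA, which is where PCR and culture are most likely to disagree. ITS2 lies in the multicopy ribosomal repeat, so even a small aliquot containing very few cells can give a signal. Culture requires living cells to reach the medium and grow, whereas PCR also detects cells killed or injured by, for example, antiseptic bathing.

Cross-reaction with related yeasts, such as the C. haemulonii complex, deserves consideration. It would require both primers and the probe to bind, however, and ITS2 distinguishes C. auris well from its relatives. With 10% of swabs already culture positive, small amounts of genuine C. auris DNA are much more plausible. Cross-reaction would become a serious candidate if mass spectrometry repeatedly found the same relative in the discordant specimens.

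Carryover from strong positives could also produce late signals. Clean no-template controls argue against widespread contamination, although they cannot exclude an occasional transfer. Explaining all five that way would require repeated handling errors, for which there is no evidence unless they cluster with strong positives in the processing order.

The five most likely represent real C. auris at low abundance or in nonviable form, missed by culture. PCR detected all 30 culture positives, and five extra detections among 270 culture negatives, about 1.9%, fit that reading. They should be reported as PCR positive and culture negative, with repeat swabs and enrichment culture to establish viable carriage, and the residents managed as presumptively colonized meanwhile.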